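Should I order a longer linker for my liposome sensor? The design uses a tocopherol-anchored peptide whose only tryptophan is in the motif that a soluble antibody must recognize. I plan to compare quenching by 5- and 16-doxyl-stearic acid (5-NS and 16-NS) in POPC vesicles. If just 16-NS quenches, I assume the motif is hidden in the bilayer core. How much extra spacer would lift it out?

You cannot size a spacer from that result. Self-assembling, PEG-linked VIKI peptides with lipid anchors give the same pattern in POPC with their tryptophan at least partly exposed. For your sequence, it would demonstrate neither a hidden motif nor an accessible one.

Test water access directly. Run acrylamide titrations on 5 μM peptide with and without 0.5 mM POPC, plus an untagged control (290 nm excitation, I0/I = 1 + Ksv[Q]). Then compare emission centers of mass at 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. Should the two conflict, try 16-NS without vesicles, and if it quenches, remeasure on isolated vesicle-bound peptide.

Free peptide contributes to those signals, so also titrate your construct into di-8-ANEPPS vesicles. Binding lowers the 455/525 nm excitation ratio at 670 nm emission, relative to solvent and free-tocopherol controls.

Hold the order while you do this. A largely unchanged Ksv with a red shift means at least partial exposure. With that result and confirmed binding, take your present linker into the antibody assay.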